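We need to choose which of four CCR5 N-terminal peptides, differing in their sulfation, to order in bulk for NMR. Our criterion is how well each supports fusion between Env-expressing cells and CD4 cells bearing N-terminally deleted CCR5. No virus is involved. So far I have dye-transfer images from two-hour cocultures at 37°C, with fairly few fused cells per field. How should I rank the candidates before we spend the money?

Put each peptide in as you combine the cells, and keep it there through a two-hour hold at about 27°C before warming. Engagement of the deleted receptor seems to be slow and to proceed only with peptide bound. Immediate incubation at 37°C probably lets Env inactivate meanwhile, so a useful candidate could look nearly inactive. Holding one shared cell mixture and dispensing peptides afterward would forfeit the benefit.

1. Confirm the warmest nonfusing temperature with the peptides present. Controls given saturating gp41 inhibitor just before warming should show essentially no dye transfer. Reserve 18°C for the intact CCR5 reference, since the deleted receptor engages poorly there.
2. Start each candidate at 200 μM, hold, then incubate for two hours at 37°C without washing.
3. Score F as fused cells over fused cells plus unfused targets contacting effectors.
4. Rank by 100 × [F(deleted with peptide) − F(deleted alone)] / F(intact), with coreceptor density matched.

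This timing has narrow support, so run direct-coculture and late-addition wells too, and lengthen the hold until rescue levels off. Your ranking will describe capacity under favorable conditions, which may differ from performance at body temperature.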